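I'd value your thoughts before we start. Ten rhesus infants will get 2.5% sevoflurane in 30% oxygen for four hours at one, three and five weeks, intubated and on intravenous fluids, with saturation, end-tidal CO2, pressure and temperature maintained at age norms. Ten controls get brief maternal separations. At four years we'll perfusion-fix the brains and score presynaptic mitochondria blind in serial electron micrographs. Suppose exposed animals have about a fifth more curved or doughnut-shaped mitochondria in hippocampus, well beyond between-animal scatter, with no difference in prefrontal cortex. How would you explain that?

My first question is whether four hours of anaesthesia could have injured the hippocampus through low oxygen, carbon dioxide retention or low pressure, since that region is especially vulnerable to poor oxygen delivery. That would take a substantial or sustained disturbance, though, and your animals are intubated, given fluids and held at age norms for exactly those variables, as well as temperature. It isn't a credible explanation here, and 30% oxygen is only a mild supplement.

Both groups share the fixation and blind scoring, and the unchanged prefrontal cortex also argues against a general processing artefact. Curved and doughnut shapes are associated with mitochondrial stress and altered fission and fusion. Four years on, the drug is long gone and the mitochondria have turned over many times, so something persistent in those terminals must be maintaining the difference. The two regions mature on different schedules, which could account for their different sensitivity.

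I'd conclude that repeated sevoflurane anaesthesia in infancy caused a lasting, regionally selective change in hippocampal presynaptic mitochondria, consistent with continuing mild stress.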